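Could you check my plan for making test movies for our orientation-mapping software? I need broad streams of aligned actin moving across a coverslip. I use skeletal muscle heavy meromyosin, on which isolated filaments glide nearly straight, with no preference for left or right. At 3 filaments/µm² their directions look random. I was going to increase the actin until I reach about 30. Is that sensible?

Yes, go ahead. Heavy loading is a problem when you want consistently curving filaments to peel away into rings, because crowding seems to keep them in streams. Your filaments glide straight, and streams are your goal, so there is no ring formation to protect.

Collective motion generally starts around 5–20 filaments/µm², which explains the disorder at 3. Prepare chambers at roughly 10, 20 and 30, checking each by dividing the labelled count by the area and the labelled fraction. Use whichever gives the clearest alignment.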